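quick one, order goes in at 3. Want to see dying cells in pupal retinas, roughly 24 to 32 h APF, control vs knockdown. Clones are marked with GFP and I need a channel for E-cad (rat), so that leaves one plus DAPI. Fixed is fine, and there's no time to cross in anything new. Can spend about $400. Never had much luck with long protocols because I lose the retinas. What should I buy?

Buy Cell Signaling's rabbit anti-cleaved Drosophila Dcp-1. It goes in with your E-cad antibody, so it adds no steps, unlike TUNEL. It will take most of the $400, so borrow a secondary if necessary. Use anti-rabbit 568 or 647, whichever is free, cross-adsorbed against rat.

Fix for 20 to 30 minutes in 4% PFA, incubate at 1:100 overnight at 4°C in PBS with 0.3% Triton and 5% serum, then give secondaries two hours at room temperature. Match ages closely, since death changes quickly across that window, and use the neighboring GFP-negative tissue as your internal control.

To stop losing retinas, leave them attached to the brain until mounting, and change solutions in a glass well under the dissecting scope with BSA-coated tips.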